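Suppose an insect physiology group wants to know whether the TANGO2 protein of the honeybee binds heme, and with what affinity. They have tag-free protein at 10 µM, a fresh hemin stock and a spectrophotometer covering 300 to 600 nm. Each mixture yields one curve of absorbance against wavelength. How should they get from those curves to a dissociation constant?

Absorbances add, so subtracting buffer-corrected, equally aged protein-only and hemin-only spectra leaves ΔA(t) = Δε × l × C(t). Here C is complex concentration, l is path length and Δε is the absorptivity change on binding near 412 nm.

For a roughly exponential approach, C(t) ≈ Ceq × [1 − exp(−t/τ)]. When t is much shorter than the response time τ, ΔA is nearly zero whatever the affinity. TANGO2-family peaks can take beyond four hours to emerge with ferric hemin, whereas dithiothreitol can shorten the delay and increase the signal.

It follows that the group must first find the plateau, especially as the timing evidence is mostly bacterial. They should scan parallel mixtures containing 10 µM hemin, with and without 5 mM dithiothreitol, over six hours, shielded from light.

At equilibrium, Kd = (P − C)(H − C)/C for total protein P and heme H. Writing S = P + H + Kd and solving gives ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P). Fitting a 0–30 µM hemin series, incubated to plateau under the better condition, yields an apparent Kd.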